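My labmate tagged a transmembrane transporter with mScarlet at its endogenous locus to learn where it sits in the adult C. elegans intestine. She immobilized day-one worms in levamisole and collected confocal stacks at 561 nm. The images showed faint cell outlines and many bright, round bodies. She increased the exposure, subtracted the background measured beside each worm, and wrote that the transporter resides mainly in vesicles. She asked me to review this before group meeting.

The vesicle claim is premature because gut granules fluoresce at this wavelength without any tag. Longer exposure brightens them too, and subtracting background from outside the animal leaves them in the picture.

She should repeat the imaging on heat-fixed worms. Although heat sounds fatal to a fluorophore, mScarlet can survive a brief treatment that nearly abolishes granule fluorescence, and membrane-anchored proteins generally hold their position.

She can start by washing adults in S medium, omitting levamisole, and removing most of the liquid. She should add roughly 1 ml of water at 95°C, cool promptly, and transfer them back to S medium. The right duration is the shortest that removes the granule signal, piloted between a few seconds and a minute.

Supporting evidence is limited, so she needs tagged and untagged animals, both live and fixed, imaged and displayed identically on one day. If the outlines keep their brightness and pattern, round bodies found only in the tagged fixed worms would support a vesicular pool. Lumen shape must still be judged live, because heating rounds it.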